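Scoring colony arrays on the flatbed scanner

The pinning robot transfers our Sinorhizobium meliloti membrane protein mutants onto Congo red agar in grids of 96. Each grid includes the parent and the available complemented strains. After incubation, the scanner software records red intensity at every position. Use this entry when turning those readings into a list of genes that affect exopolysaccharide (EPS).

The usual practice is to call the faintest positions EPS-deficient, but a scanner cannot tell why they are faint. Staining doses of Congo red can inhibit envelope mutants, and complementation reverses that inhibition as readily as a real EPS defect.

1. Pin a duplicate grid without dye. Growth that thins only on dye suggests toxicity.
2. Plate tenfold dilutions of each candidate and the parent, in triplicate, with and without dye. This is essential because heavy pinned inocula can conceal losses.
3. Divide colony-forming units per mL with dye by those without to get plating efficiency. Parent efficiency divided by mutant efficiency gives fold sensitivity.
4. Stain separately with calcofluor white and trypan blue for independent evidence, including an EPS-deficient control. Try 50 and 20 µg/mL respectively. These doses come from limited Myxococcus work, so confirm that each distinguishes parent from control, and reduce any that impairs growth.
5. List a gene when several stains are weak at comparable growth. Record poor survival with otherwise normal staining as dye sensitivity. Keep both columns, since a mutant can have both defects.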